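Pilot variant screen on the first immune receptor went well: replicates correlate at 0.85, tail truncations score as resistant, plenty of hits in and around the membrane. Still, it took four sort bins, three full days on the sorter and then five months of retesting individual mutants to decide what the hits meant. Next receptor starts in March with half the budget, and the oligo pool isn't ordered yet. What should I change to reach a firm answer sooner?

Build the follow-up into the screen, since interpreting hits cost you far more than finding them.

1. Before ordering, reanalyze the pilot with bins merged and reads downsampled. If two bins recover your validated hits, use two.

2. Also test the new receptor now with its hydrophobic segment replaced by equal-length polyvaline, keeping the boundary anchors and flanks, and confirm normal surface expression. Point mutants can resist by interfering, so retesting them cannot establish a sequence requirement. Resistance of the replacement supports one. If it stays sensitive, focus the pool on the flanks and any native valines.

3. Shrink the pool to at most the transmembrane segment and about ten residues on either side, with eight or so varied substitutions per position. That gives roughly 350 variants. Use the pilot to choose the most informative residues, favoring nonpolar and weakly polar ones within the membrane.

4. Add variants that test explanations directly, including combined tail lysine replacements, leucine blocks, and insertions or deletions that shift helix register. Keep synonymous and truncation controls.

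5. Screen with active ligase, inactive ligase and, if available, a second ligase that removes the same receptor. These separate specific escape from altered surface expression and general resistance. I'd give up bins to afford these conditions.

6. Keep two independent replicates, transduced at a multiplicity below 0.3, and collect about 500 cells per variant per condition. For 500 variants, that is 1.5 million cells altogether, which should fit into one sorting day.

7. Decide beforehand what each pattern will mean, then retest only two or three variants per class in one batch.

Have your binding or ubiquitination assay working on the wild-type receptor before March, so those retests can address mechanism straight away.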